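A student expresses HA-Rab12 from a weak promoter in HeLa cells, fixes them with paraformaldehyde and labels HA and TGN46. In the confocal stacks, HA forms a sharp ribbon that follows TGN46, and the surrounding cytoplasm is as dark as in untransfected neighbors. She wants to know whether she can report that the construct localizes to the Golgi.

Each pixel records bound protein, trapped soluble protein and background. When overexpression makes soluble Rab12 abundant, it drowns out the Golgi regardless of tag position, and a brief cold digitonin extraction before fixation can restore contrast. Experience with extraction is mixed, so anyone using it should compare untreated coverslips.

Here, however, the cytoplasm matches untransfected cells. Subtracting background leaves no appreciable soluble contribution, so nothing needs removing. She should keep her ordinary fixation, confirm the overlap in single optical sections, and report Golgi localization.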